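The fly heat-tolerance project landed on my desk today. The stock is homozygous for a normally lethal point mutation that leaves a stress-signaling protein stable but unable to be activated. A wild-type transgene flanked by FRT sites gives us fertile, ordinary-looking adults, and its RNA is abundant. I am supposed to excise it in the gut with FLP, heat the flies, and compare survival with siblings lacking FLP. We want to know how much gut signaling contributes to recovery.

I must first set up a cross that yields transgene-carrying siblings with one endogenous wild-type allele, and make those without FLP my controls. The rescued homozygotes could be partial mutants. Their inactive protein may compete with the transgenic protein, and surviving heat can demand much more signaling than reaching adulthood. If they die nearly as fast as the excised flies, I would wrongly conclude that the gut hardly matters.

The RNA cannot settle this, because a large excess may produce little protein. I will blot guts and calculate R, total protein relative to flies without the transgene. Then (R − 1)/R approximates the wild-type portion, provided mutant levels hold steady. Less than half would be a warning, though I know of no safe cutoff.

Next I will heat heterozygotes and homozygotes, each with and without FLP, and watch the entire recovery period for delayed deaths. Dissections will precede the weakest group's decline. I am extrapolating from limited mouse evidence, so if rescued flies match heterozygotes in signaling, gut damage, and survival, I can use them as controls too.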